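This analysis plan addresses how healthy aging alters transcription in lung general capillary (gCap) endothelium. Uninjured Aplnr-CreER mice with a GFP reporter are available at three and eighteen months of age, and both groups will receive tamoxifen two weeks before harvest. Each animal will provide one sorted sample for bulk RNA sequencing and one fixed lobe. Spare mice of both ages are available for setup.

The natural first choice is to sequence all CD31⁺ GFP⁺ cells, but that population is only gCap-enriched. A few percent of labeled cells in tissue occupy arteries and veins, including large ones. Imaging may miss the smallest branches, and sort purity has not been measured. An age difference in carryover could pass for gene regulation.

Familiar safeguards will not resolve this. Labeled venules express Gpihbp1 and Npr3, while CAR4, ACKR1 and P-selectin exclusion removes cells that are mostly unlabeled already. We will instead validate additional gates at both ages.

1. We will define the parent as live, single, CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells.
2. We will exclude cells bearing CD157, the product of the venous gene Bst1.
3. We will select Kit-high cells to reduce arteriolar and residual venular carryover. Kit may be graded along vessels, so it cannot prove identity alone.
4. We will place boundaries using fluorescence-minus-one controls and pilot-sort the parent, candidate and rejected fractions.
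5. We will assay venous Slc6a2, Bst1 and Amigo2, arterial Gja5, and gCap Aplnr and Kit, narrowing the gates until contaminant transcripts plateau or too few cells remain.

Acceptance will rest chiefly on depletion of markers that played no part in sorting. Sorter reanalysis shows only that cells satisfy the gates. If resources allow, a single-cell pilot will count the remaining contaminants.

Aged gCap cells can themselves upregulate Slc6a2 and Vwf, so neither will establish contamination in the older group. We will consult several other venous markers and locate both transcripts in the fixed lobes. Any later injury experiment will require fresh validation, because activated gCap cells keep GFP but may drop out of the Kit-high gate.

If separation fails, we will select gCap cells computationally from single-cell data, or report the bulk comparison as one of gCap-enriched Aplnr-lineage endothelium.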